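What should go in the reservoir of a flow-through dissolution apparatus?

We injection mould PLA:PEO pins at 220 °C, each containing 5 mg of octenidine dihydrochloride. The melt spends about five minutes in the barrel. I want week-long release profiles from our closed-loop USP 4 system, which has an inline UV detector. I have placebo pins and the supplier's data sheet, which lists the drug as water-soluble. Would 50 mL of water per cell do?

Those five minutes at 220 °C are the detail that matters. The data sheet describes unheated salt, whereas moulding can leave octenidine active but only sparingly soluble. Recirculating saturated water will not dissolve any more, so the trace could stay near baseline even if most of the dose is releasable.

Start with 2 wt% Tween 20 in the reservoir. Hold some powder at the barrel temperature for the same time, adding any compounding step, and determine its solubility in that solution at 37 °C. The loop volume must be at least 3 × 5 mg divided by this value. Your 50 mL therefore works if the heated drug dissolves to 0.3 mg/mL or more.

Run at 37 °C, calibrate at 280 nm in each medium and subtract the placebo signal. With no samples withdrawn, the fraction released is concentration × loop volume / measured drug content. Extract the pins afterwards to find the remainder.

Give other cells water and simulated wound fluid, as surfactant probably overpredicts delivery to tissue. The limited evidence comes from prints, so verify the solubility change against unheated powder.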